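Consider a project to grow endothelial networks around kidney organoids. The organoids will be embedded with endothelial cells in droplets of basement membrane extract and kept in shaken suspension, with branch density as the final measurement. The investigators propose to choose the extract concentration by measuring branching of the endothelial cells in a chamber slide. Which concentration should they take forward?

A quick verdict from the slide could reject a usable gel and favor a fragile one. Endothelial cells alone scarcely connect in 80% Geltrex, yet cerebral organoids embedded with them at 80% acquire surface networks, helped, I suspect, by gel breakdown bringing the cells inward. Droplets at 60% generally branch more but break easily during collection and shaking, so brain work starts at 80%. Kidney tissue and another matrix require their own test. Compare firm and soft droplets on shaken kidney organoids, taking the softer forward only if it survives and gives better networks.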